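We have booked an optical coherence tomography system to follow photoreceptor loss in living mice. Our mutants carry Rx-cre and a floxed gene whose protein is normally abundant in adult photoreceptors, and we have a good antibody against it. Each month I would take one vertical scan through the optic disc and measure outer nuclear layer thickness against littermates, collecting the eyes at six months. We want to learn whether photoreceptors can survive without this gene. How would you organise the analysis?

Change the scan to horizontal, and log which eye you are imaging so that you can identify its nasal side. A vertical scan samples the same strip as a dorsoventral section. With Rx-cre, that strip may be mosaic even when nasal retina is completely deleted. Photoreceptors that kept the gene would prop up the layer's thickness and make the gene seem less necessary.

Before the series begins, stain oriented retinas from a few young mutants for the protein, ideally before any thinning. The nasal preference has only been described qualitatively in one colony, so aim your scans wherever your own animals lack the protein. Do not choose the region by where it looks thinnest.

At every visit, measure at fixed distances from the disc in both genotypes. Treat nasal thickness as the primary outcome and plot temporal thickness on its own.

At six months, mark the eyes before removal, section nasotemporally, and stain the surviving photoreceptors. Only those without the protein count as evidence of survival without the gene.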